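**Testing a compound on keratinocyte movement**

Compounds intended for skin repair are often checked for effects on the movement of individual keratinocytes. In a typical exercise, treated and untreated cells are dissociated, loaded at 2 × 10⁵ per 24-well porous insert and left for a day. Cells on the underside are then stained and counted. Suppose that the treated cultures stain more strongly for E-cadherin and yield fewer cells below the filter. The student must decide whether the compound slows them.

A cell must escape its neighbours before it can cross alone. At this load the filter is covered, so a compound that strengthens adhesion can keep cells on top even while making each one more motile.

The remedy is to seed thinly and fix early, however sluggish the cells. Load about 2 × 10⁴ per insert, keeping a parallel set at 2 × 10⁵. Sample treated and untreated cells at trial times of 4, 8 and 16 hours, within one doubling. View the upper face before wiping it, and adopt the first countable time at which both thinly seeded groups remain mostly single. Make up for low numbers by scoring whole filters and using more inserts.

Calculate treated ÷ untreated counts for each density at the same time point. Agreement makes crowding an unlikely explanation. If the ratios disagree, report both and take the sparse one as the better measure of individual movement.

Dense assays do not always mislead, and no threshold density is established, so the parallel set is how you find out for your cells.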